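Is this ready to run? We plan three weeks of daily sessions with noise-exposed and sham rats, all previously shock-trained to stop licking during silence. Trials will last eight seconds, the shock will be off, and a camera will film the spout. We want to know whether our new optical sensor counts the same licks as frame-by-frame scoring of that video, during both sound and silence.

Best answer. This resembles a design that goes wrong, in which a trained inhibition is measured repeatedly after its penalty has gone. Such inhibition wears off. In tinnitus testing, that carries even shams past their baseline cutoff, which is why daily diagnostic sessions retain the mild, intermittent, capped shock used in training.

For that drift to mislead you, though, your answer would have to depend on how much a rat licks relative to its past. You are comparing two records of the very same licks. Silent licking may well increase, but each extra lick is there for both sensor and camera to register.

So run it as written, with the shock off. Synchronise the recordings, score the video without seeing the sensor output, and report missed and spurious licks for each trial type.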